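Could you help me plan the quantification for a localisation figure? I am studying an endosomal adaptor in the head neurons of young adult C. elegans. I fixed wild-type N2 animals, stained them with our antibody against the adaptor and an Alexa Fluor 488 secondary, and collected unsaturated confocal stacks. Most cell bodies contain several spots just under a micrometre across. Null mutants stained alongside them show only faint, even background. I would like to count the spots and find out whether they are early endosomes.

You can go ahead with ordinary spot counting and colocalisation. Spots of this size would need extra checks if they came from an mNeonGreen fusion, because that tag can form largely immobile foci by itself in worm neuronal cell bodies, even at single copy. That situation calls for a tag-only control and a swap to monomeric EYFP. Your N2 animals express no fluorescent protein, so there is no tag to aggregate, and the null mutant already supports the antibody's specificity.

1. Co-stain for an early endosome marker such as RAB-5, using a primary antibody from another host species and a well-separated dye. Include single stains to check bleed-through.
2. Keep acquisition settings constant, and set one detection threshold using the null mutant's background.
3. Outline each cell body and record spot number and diameter, blind to genotype.
4. Calculate the fraction of spots overlapping the marker, and compare it with the overlap after randomising spot positions within the cytoplasm.
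5. Summarise the results per animal.

Overlap consistently above chance supports localisation to early endosomes.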